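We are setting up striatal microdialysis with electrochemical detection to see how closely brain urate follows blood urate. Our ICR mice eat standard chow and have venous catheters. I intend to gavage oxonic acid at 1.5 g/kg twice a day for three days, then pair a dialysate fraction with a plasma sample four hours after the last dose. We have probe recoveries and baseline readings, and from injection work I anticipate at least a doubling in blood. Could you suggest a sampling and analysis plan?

Establish the blood response before implanting more probes. Your schedule can leave plasma urate close to that of saline-treated ICR mice at four hours, as the enzyme block appears to be partial. A flat brain trace would then tell you nothing about transfer from blood. Injection results cannot supply the missing number, and even oral results are inconsistent across laboratories and thinly supported, so verify the response in your animals.

1. Set up four pilot groups receiving saline, oxonic acid, inosine at 1.5 g/kg per dose, or both drugs. Expect the pair to produce only about 120 µM in plasma, around the lower limit of normal in humans.
2. Draw small catheter samples roughly one, two, four and eight hours after the final gavage. This reveals an early peak that your single sample would miss.
3. Mix the plasma into ice-cold 5% perchloric acid without delay, and finish measuring within a day. Make urate stock fresh at about 0.5 mg/mL, because concentrated alkaline stock can crystallize in the refrigerator.
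4. Begin with plasma standards reaching about 300 µM, or 50 µg/mL, while keeping control samples quantifiable. Give dialysate its own lower curve, and refine both from the pilot.
5. Collect dialysate across the confirmed plasma rise, correcting for probe recovery and tubing delay. Do this on the last dosing day, since the elevation fades over one to three days.
6. Calculate the combination minus inhibitor-only difference in each compartment, and consult the inosine group for effects of the precursor itself. Plasma can rise while tissue does not, so report the two separately.

If inosine would interfere with your question, you could pilot potassium oxonate alone at 250 mg/kg by mouth daily for a week. It can elevate serum urate in male Kunming mice, but you would need to determine the magnitude and timing, and check for the kidney injury that can accompany it.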